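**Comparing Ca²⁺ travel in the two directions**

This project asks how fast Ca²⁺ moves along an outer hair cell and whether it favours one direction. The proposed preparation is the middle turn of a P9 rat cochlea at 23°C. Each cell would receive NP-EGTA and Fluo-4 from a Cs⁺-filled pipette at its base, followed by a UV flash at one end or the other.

The pipette sits at one end of the path being timed and exchanges solutes with it. Cells loaded this way conduct the signal baseward about three times more slowly than intact, AM-loaded cells. They also show faster spread toward the apex, whereas intact cells show little difference, although that directional comparison rests on few cells.

1. Replace pipette loading with 20 µM each of NP-EGTA AM and Fluo-4 AM, freshly diluted in DMEM with 250 µM sulfinpyrazone, for 40 min at 37°C. This matters most, because it avoids the exchange.
2. Rinse three times in L-15 to clear external ester, and image immediately. Skip swollen or blebbing cells, which are damaged.
3. Flash either pole (355 nm, 5–150 ms), using a spot about 5 µm wide to keep release local.
4. Turn the flash down if responses plateau, because probable dye saturation could inflate speed and conceal asymmetry. Report any speed change against amplitude.
5. Plot ΔF/F₀ by axial position and time to locate the front, and compare the two directions using only unpatched cells.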